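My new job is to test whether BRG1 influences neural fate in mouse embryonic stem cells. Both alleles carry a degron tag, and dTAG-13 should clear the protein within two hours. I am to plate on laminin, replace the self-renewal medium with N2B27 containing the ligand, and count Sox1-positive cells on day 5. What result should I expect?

One medium change launches both the depletion and the differentiation. Whenever a decision starts while its regulator is still being removed, the cells may get through the sensitive period on leftover protein, or on chromatin that hasn't yet changed.

I therefore suspect that Sox1 counts could look nearly normal even if BRG1 matters, and I might wrongly call it dispensable. In human neural induction, the fast degrader ACBI1 produces crest and dorsal markers when given a day ahead, but not when given at induction. Mouse cells may decide on a different schedule, so I need to test this.

I will add an arm depleted from 24 hours before the switch, confirming BRG1 loss and retained Oct4 and Nanog on day 0. If timing matters, it should show the stronger phenotype. Then I will locate the window by starting on days 0 to 3 and, separately, washing pretreated wells out on those days, checking that BRG1 returns.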